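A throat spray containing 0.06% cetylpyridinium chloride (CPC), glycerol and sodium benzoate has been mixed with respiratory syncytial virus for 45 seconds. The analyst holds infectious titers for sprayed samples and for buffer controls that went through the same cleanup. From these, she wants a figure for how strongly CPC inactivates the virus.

Begin with what is observed, L = log10(control titer / treated titer).

Let A be the reduction that CPC produces alone, V the reduction from the vehicle alone, and I the activity lost when they are combined. Then L(spray) = A + V − I.

Showing that the vehicle is harmless sets V to zero, which leaves A = L(spray) + I. This is one equation with two unknowns, and repeating the spray measurement cannot solve it. Nor can I be assumed small. Benzoate suppresses CPC, possibly by drawing free surfactant into micelles, and the loss can amount to whole logs.

It follows that A must be measured directly, using 0.06% CPC at the spray's pH, soil load and contact time. Next, add benzoate at the spray's level and calculate I(benzoate) = A − L(CPC plus benzoate). This subtraction needs measurable survivors, so reduce the exposure if both samples reach the detection limit. If the mixture matches the spray within replicate error, benzoate accounts for the shortfall.

Evidence across viruses is lacking, so no borrowed value of I can replace these measurements.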